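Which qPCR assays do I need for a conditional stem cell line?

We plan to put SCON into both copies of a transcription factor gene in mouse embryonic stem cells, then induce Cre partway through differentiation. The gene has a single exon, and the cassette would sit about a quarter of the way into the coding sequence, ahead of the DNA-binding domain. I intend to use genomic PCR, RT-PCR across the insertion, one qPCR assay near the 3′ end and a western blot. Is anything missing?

A qPCR assay far from the insertion is the customary expression check, and its weakness is that it counts transcripts whether or not they are whole. That matters when the cassette splits an internal exon. There, its donor can reach the next native exon and discard the intervening coding sequence, so you would also measure the junction between those two exons and pick a site where the loss shifts the frame.

Your gene has one exon. There is no downstream native exon for the donor to join, and no such junction to measure. Ordinary validation applies:

1. Confirm correct insertion in both copies by genomic PCR and sequencing. A flanking product grows by 189 bases with the full cassette and by 55 after recombination.
2. Collect parental, uninduced and Cre-induced cells at the same stage of differentiation. Treat the RNA with DNase and include reactions without reverse transcriptase, since an intronless gene's DNA and cDNA give the same product.
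3. Run your RT-PCR across the insertion and sequence it. Labs have had mixed results with artificial introns, so confirm that yours is removed cleanly. You want the parental sequence before Cre and the 55-base remnant afterwards.
4. Run the 3′ qPCR. Subtract the reference gene's Ct from the target's to get ΔCt, then subtract the parental ΔCt to get ΔΔCt. Expression is 100 × 2^(−ΔΔCt) percent of parental, and uninduced cells should be close to 100.
5. Blot all three samples, looking for normal protein before induction and its loss afterwards.

Don't be alarmed if RNA persists after Cre. A premature stop with no downstream exon junction often escapes nonsense-mediated decay, so judge the knockout by the protein. Go ahead with the four tests you listed.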